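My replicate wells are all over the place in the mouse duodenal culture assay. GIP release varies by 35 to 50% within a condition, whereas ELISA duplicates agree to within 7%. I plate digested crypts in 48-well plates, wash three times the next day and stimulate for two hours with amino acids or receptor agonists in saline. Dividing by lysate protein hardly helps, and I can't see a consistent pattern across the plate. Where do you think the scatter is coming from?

My best bet is that your wells contain different numbers of K cells. They are rare and unevenly distributed among crypts, while lysate protein mostly reflects other cells and any Matrigel. Measure GIP in each well's lysate and express release as a percentage of supernatant plus lysate GIP.

I'd work through the causes in this order:

1. Uneven seeding is likeliest, because crypts settle within seconds. Break up large clumps, remix before every well and dispense with a wide-bore tip.
2. Detached cells may be carrying stored GIP into your samples. Spin supernatants at about 500 g for five minutes at 4°C and transfer them before freezing.
3. Washing may be stripping or damaging cells. Add warm buffer down the wall, never let wells dry, and include 0.1% BSA to limit peptide adsorption.

To separate these, run eight basal wells and eight with 10 µM forskolin plus 100 µM IBMX, photographing before and after washing. Assay lysates and both spun and unspun supernatant. Release that tracks content points to cell number, with the photographs showing whether seeding or washing is responsible. High values that vanish on spinning indicate carryover.

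If percentage release still varies by more than about 20%, move to 24-well plates to sample more K cells, use three or four wells per condition, and compare against each preparation's own basal.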